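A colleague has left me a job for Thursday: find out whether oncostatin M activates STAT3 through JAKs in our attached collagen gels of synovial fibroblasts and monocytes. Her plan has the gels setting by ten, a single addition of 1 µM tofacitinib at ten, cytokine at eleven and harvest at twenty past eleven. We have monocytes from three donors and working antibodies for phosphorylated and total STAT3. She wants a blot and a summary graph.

Is one dose at the start enough? I know it can fall short with this drug in these co-cultures when the endpoint is contraction at 72 h. Those gels wait about two days before moving, and tofacitinib given at casting can leave contraction intact even though a first dose at 24 h largely prevents it. The reason is unsettled, but it means an early dose cannot be trusted to cover signals that arise much later.

On Thursday, though, I supply the signal myself, an hour after the inhibitor, and harvest twenty minutes later. I know when the pathway is switched on, and the whole exposure lasts eighty minutes. A next-day arm would add nothing to this question. I will use her standard pretreatment.

1. I will cast matching gels for each donor, let them set for an hour at 37°C and add medium.
2. I will assign triplicates to vehicle alone, tofacitinib alone, oncostatin M with vehicle, and oncostatin M with tofacitinib.
3. At ten, I will add the drug to 1 µM, counting the gel as part of the volume and matching DMSO across wells.
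4. At eleven, I will add cytokine or its carrier without changing the medium, spacing the additions so that every gel gets exactly twenty minutes.
5. I will rinse the gels in cold buffer and promptly homogenize them in lysis buffer with protease and phosphatase inhibitors.
6. I will blot for phospho-STAT3 and total STAT3, take their ratio from unsaturated images and average the replicates within each donor.
7. I will confirm that the cytokine raised the ratio, then plot stimulated gels with and without drug as donor pairs.

If tofacitinib removes the rise, I will report that this supports JAK dependence of the acute STAT3 response.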